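Dear student,

A tomato leaf covered in embryo-like bumps looks like a triumph, but isn't. When regeneration genes are switched on by inducer throughout the medium, masses of embryos start and then arrest, possibly from competition or excessive expression. One small bead of inducer gives fewer, and these can become plants.

Bifidobacteria can likewise reach a lower density on a generous helping of a milk oligosaccharide than on a modest one, for reasons still unknown. I claim no common mechanism, only that in both cases generosity costs you what you wanted.

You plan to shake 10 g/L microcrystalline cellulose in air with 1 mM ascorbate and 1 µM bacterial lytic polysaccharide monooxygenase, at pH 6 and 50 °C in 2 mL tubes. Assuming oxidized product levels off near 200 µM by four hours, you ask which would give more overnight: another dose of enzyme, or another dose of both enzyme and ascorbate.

Your second option is the generous one, and so the one that could overshoot. Ascorbate is your inducer or sugar, and oxidized product your harvest. Unlike the tomato grower, though, you needn't change how it's delivered, because the first dose may still be serving.

These reactions can stall with enough reductant and cellulose left for new enzyme alone to restart them. Another 1 mM ascorbate can reduce the gain, probably because the resulting peroxide injures the enzyme. So choose 1 µM copper-loaded enzyme by itself. Since the penalty varies between enzymes, divide your first stalled batch among your two options, ascorbate alone and no addition. Measure after 20 hours, and switch only if the combination wins.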